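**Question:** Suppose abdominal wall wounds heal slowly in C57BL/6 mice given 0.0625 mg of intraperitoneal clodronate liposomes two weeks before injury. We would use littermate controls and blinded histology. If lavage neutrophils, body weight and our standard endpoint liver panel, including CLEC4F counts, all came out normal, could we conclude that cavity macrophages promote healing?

**Best answer:** You'd be naming one target from one treatment's net effect, which also contains any collateral action. Cancer biologists face this when a CDK4 inhibitor, at high doses, probably hits sister enzymes too. Your collateral targets are liver and omental macrophages. Whether their turnover slows healing is unknown, but if so, you'd overstate the cavity's contribution.

That dose avoids overt neutrophilia without staying local. Alongside cavity residents, most Kupffer cells vanish within 24 hours, and apparently some omental macrophages. TIM4-negative replacements acquire CLEC4F, so your panel can miss the turnover.

Check totals and TIM4-positive fractions in all three sites at 24 hours, injury and endpoint. Unless returning purified cavity macrophages rescues healing (try 100,000–200,000 on day eight), report an effect of depletion across several tissues.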